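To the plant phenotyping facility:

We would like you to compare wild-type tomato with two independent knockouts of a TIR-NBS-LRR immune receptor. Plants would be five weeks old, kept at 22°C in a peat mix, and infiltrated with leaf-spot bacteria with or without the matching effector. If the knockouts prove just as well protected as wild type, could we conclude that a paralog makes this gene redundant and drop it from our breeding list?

Our reply is that you couldn't yet. A colony count records that growth was stopped, without saying what stopped it. When two mechanisms can do a job, losing one looks harmless for as long as conditions support the other. Virologists meet this when opening non-replicating HIV particles with a pore-forming peptide. At low doses, DNA synthesis continues without a normally needed stabiliser, possibly because leftover membrane supports the core.

Your chamber setting might likewise sustain a second defence, and you would drop a gene that matters on warmer days.

In Columbia Arabidopsis, plants lacking the receptor RPS4 can resist normally at 22°C yet be fully susceptible at 24°C, partly because another gene, SNC1, covers for it in the cool. Not every lab finds this, and tomato may have a different window or none.

Please book all three genotypes at 22°C and 24°C, with matched light and humidity and both bacterial strains. If protection remains equal, we'll try slightly warmer, provided wild type still resists. Report any null result with its cultivar and temperatures.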